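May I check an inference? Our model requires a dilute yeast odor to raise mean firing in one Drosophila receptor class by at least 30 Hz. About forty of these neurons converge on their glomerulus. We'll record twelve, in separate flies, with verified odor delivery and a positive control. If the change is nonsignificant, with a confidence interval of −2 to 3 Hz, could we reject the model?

A negative result from a handful of cells leaves room for a slight response shared by the whole population, since small effects emerge only when enough noise averages away. In this pathway, terminal imaging can detect stimuli that single-neuron recordings miss, probably because it gathers dozens of axons at once. Your odor might well produce such a signal.

Your model, however, requires 30 Hz, which is ten times the upper end of your interval. A hidden rise of 1 or 2 Hz would contradict it just as zero would, and no glomerular calcium signal could supply the missing spikes.

Yes, you could reject it on the recordings alone. Report the mean change and its interval beside the predicted 30 Hz.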